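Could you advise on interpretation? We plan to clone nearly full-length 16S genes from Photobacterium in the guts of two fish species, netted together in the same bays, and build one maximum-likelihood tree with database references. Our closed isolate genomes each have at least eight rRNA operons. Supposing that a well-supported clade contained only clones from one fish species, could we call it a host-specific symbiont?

Geography would be most people's objection, but your fish share their bays. I'm more interested in the fact that each clone draws one gene from a genome holding many. When such copies have diverged, a tree can sort them by version and scatter one organism across several branches. Your clade might then be a copy type that happened to be sampled in only one fish, and high bootstrap support wouldn't expose it.

For your strains this is only a suspicion, so put every operon from your genomes on the tree. If each genome's copies cluster together, no filtering is needed. If they separate, treat them as you would Endozoicomonas, whose divergent 16S paralogs can leave roughly a third of sequences outside the dominant type. Find blocks of differences that distinguish copies within strains and recur across them, classify both clones and references, and analyze one type at a time.

Either way, run parsimony and Bayesian analyses too, since in Endozoicomonas methods can dispute about two-thirds of splits even after filtering. Call the clade host-specific only if it survives a strict consensus of all three trees, preferably with members from several fish and bays.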